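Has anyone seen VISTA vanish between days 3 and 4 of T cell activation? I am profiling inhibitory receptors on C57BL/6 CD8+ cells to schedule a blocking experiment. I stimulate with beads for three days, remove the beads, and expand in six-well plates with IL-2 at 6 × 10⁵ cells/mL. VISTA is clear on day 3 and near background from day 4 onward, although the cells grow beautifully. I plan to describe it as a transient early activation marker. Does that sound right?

**Best answer:** Curves like yours arise when blasts are washed and spread into plenty of fresh medium between two sampling days. Mouse CD8+ cells replated below around 3 × 10⁶/mL lose surface VISTA by the next day. Kept dense, they retain it for at least three days, and activated cells are capable of expressing it beyond two weeks. Your drop follows replating at a fifth of that density, so it cannot establish that expression is naturally transient.

Above all, change how you resuspend the cells. After bead removal and every later wash or split, use this limit:

Maximum volume in mL = live cell count ÷ (3 × 10⁶).

A harvest of 21 million cells thus allows up to 7 mL. Then work through the following steps.

1. Move to 96-well plates, the format for which the threshold is known. Try 200 µL per well, giving 600,000 cells.

2. Find your own cutoff, because the figure traces to a single group. Set up 0.5, 1, 2, 3 and 5 × 10⁶/mL, and stain just before replating, 24 hours later and on your final day. Include an isotype or knockout control. Pick the least crowded condition that stays both positive and viable. If day 4 cells are positive only in dense wells, you have your explanation.

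3. If you need six-well plates, calibrate in those and match crowding on the plastic too. Multiply concentration by volume and divide by growth area, aiming near 2 × 10⁶ cells/cm². Whether contact or secreted factors maintain VISTA is unresolved.

4. Expect the medium to run out quickly. Check its color and cell survival, and replace only as much as you withdraw. This feeding advice, the suggested volume and the area target are reasoned starting points.

5. For the blocking experiment, hold all groups at the same high density. Loss can start within hours, so postpone any necessary dilution until just before a short readout.

6. Confirm expression in wells that receive no blocker, since it may interfere with your staining antibody. Without that confirmation, a failed blockade tells you little.

Your current density remains fine for batches where you only need cell numbers.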